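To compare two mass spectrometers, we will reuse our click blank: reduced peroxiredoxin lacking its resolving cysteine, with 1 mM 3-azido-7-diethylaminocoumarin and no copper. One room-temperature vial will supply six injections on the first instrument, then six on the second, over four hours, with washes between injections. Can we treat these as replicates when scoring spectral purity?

The washes should deal with carryover. However, your reference contains a very reactive group and excess reagent, and such mixtures can acquire components during handling. PCR offers a comparable trap, although by another mechanism: strands from two splice variants pair up into hybrids that look like additional variants.

Your vial may likewise diversify while it waits. Purity would read low, probably penalizing whichever instrument goes second.

Even without copper or alkyne, millimolar azidocoumarin can modify this thiol within an hour. Spectra can show a sulfenamide at +230.27 Da (azide minus N₂) and sulfur loss at −32.06 Da. The latter may form in the ion source, further confusing an instrument comparison. Use vehicle-only protein and alternate the instruments. If the blank must be used, first run a four-hour time course covering both masses, alongside thiol-blocked protein.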